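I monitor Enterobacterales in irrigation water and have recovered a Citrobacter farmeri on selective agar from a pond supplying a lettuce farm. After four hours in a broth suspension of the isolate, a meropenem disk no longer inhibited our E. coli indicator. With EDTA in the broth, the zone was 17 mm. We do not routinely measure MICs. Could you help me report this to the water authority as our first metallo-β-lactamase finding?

Your zones show how much drug survived contact with a very dense culture. At that density, even a chromosomal serine β-lactamase with slight activity may use up the meropenem. EDTA could then spare the drug by holding back the cells. This explanation rests on scant evidence from a related species, so call your finding unconfirmed and test it as follows.

First, obtain carbapenem and ceftazidime-avibactam MICs at the standard 5 × 10^5 CFU/mL, together with carbapenemase PCR. If resistance and a metallo-β-lactamase gene agree with your zones, report the finding.

If they do not, keep going, because some IMP producers appear largely susceptible and escape PCR panels. Rerun your assay with imipenem and imipenem-relebactam disks, including a known producer of each enzyme class. Relebactam should restore the serine control's zone and leave the metalloenzyme control's unchanged. See which your isolate resembles.

For a check without growth, incubate a 10 µL loopful and a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, then plate the disks. Read against the controls, since that much EDTA probably enlarges zones itself. Sequence the isolate if doubt remains.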